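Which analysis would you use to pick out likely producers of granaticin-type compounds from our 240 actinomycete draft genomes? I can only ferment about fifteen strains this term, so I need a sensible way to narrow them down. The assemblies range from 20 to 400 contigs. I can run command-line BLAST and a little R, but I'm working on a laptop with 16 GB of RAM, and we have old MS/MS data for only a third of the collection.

I'd search for the granaticin cluster as a set of neighbouring genes, prioritising strains with both its type II PKS and deoxysugar genes. Core PKS similarity alone also picks up actinorhodin and other relatives.

1. Download the Streptomyces violaceoruber Tü22 cluster from MIBiG. Extract the ketosynthase, chain length factor, cyclase, ketoreductase, glycosyltransferase and sugar pathway proteins, especially the 4,6- and 2,3-dehydratases.
2. Run tblastn against all 240 assemblies, which your laptop will handle easily. Start at an E-value of 1e-10, 40% identity and 70% query coverage. Keep every passing hit, since a weaker PKS match beside the sugar genes can be the better candidate. That clue may not hold in every strain, so confirm production by LC-MS.
3. In R, rank strains by how many different queries hit within about 50 kb. Keep candidates with hits split across contig ends, since fragmentation can hide complete clusters.
4. Submit the best 30 to the antiSMASH web server and inspect their gene content.
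5. Check existing MS/MS data through GNPS. Let matches promote a strain, but don't penalise missing signals.
6. Ferment about ten strong matches, three with unusual tailoring genes and two fragmented candidates, avoiding near-identical strains.

If you'd prefer less scripting, cblaster automates the search and grouping.

Try three media, sample on days 3 and 7, and include a known producer if possible. Granaticin is red in acid and blue in alkali, a handy check before LC-MS, although actinorhodin behaves similarly.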